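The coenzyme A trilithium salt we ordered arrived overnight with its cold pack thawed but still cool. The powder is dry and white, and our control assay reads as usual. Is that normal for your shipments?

A thawed but cool pack is common after overnight shipping, and your CoA should be fine to use. The dry trilithium salt tolerates a short spell at ambient temperature, and a dry white powder with a normal control assay gives no reason to replace it.

Store it tightly closed with desiccant at −20°C, and let the vial reach room temperature before opening, because the powder takes up moisture. Make stocks in water or a mildly acidic buffer, around pH 4 to 6, and freeze them in single-use aliquots, since CoA oxidizes to its disulfide faster at alkaline pH. If an older stock ever reads low, compare free thiol by Ellman's reagent with total CoA by absorbance at 260 nm to see whether it has oxidized.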